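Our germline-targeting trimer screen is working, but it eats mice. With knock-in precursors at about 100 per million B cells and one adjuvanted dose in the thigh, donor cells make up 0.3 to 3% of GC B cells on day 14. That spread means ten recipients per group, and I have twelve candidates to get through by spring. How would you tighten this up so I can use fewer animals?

I'd start with the injection and node collection. Thigh injections drain variably to the iliac, inguinal and popliteal nodes, and each node's GCs are seeded by few donor cells. Split the same dose between both legs, keep the operator, depth and volume fixed, and pool those nodes from both sides.

If the intramuscular route isn't essential, try the same dose intraperitoneally with a spleen readout, or bilateral subcutaneous injection at the tail base. A soluble apex-targeting Env trimer in Sigma adjuvant can prime well intraperitoneally yet poorly from muscle, so a thigh-only screen could discard a usable candidate. Your formulation already primes and may not benefit, so compare response size and spread before switching.

Then I'd make these changes:

- Raise precursors to about 500 to 1,000 per million for the first pass. This reduces chance seeding but can flatter weak binders, so keep your current frequency if known strong and weak immunogens stop separating.
- Transfer from one pooled suspension, dosed by antigen-binding B cells and remixed between mice. Check blood before immunizing and exclude failed transfers by a preset rule, which is easier at the higher frequency.
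- Acquire the whole sample, aiming for at least 100 donor GC events. At 0.3%, that takes about 35,000 GC B cells.
- Use one sex, a narrow age range and one adjuvant batch, and spread candidates across cages.
- Analyze log-transformed frequencies against a reference trimer in every cohort. Record absolute donor GC numbers too, since host responses move your denominator.

Pilot the revised protocol with a strong and a weak immunogen in five mice each per route. Your range suggests a standard deviation near 0.3 log10. Bringing that to 0.2 would give five mice about the precision you now get from ten, enough to detect roughly 2.5-fold differences.

Meanwhile, drop any candidates with poor trimer integrity or no binding to the precursor antibody. Screen the rest at four mice each across two cohorts, then retest the best three and the reference at six each, at your original precursor frequency or lower. Even keeping all twelve, that is 90 mice including the pilot and references (100 if you pilot two routes), against 120 or more now. If the spread won't shrink, the staged design still works for discarding clear losers, provided you treat close rankings as ties.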